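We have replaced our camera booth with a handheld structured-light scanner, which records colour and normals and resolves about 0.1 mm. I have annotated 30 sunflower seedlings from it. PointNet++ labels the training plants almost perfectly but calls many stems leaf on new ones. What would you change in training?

Try coordinate noise far coarser than your scanner's resolution, since tiny perturbations probably leave positions easy to memorise. Scale plants to unit height, then add fresh, unclipped Gaussian noise to each coordinate at every training load. Preserve the original normals, colours and labels. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12, continuing upwards while scores improve. The best setting may turn your seedlings into shapeless fuzz. The benefit is not established for every scanner, so choose from the plateau of stem F1 on clean validation plants, averaging several seeds.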